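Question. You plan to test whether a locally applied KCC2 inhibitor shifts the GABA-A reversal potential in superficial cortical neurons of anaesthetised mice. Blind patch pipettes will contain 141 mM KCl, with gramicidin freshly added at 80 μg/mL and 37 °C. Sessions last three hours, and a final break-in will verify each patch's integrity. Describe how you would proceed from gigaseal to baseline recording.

Model answer. Chloride loading from the pipette is the obvious concern, but gramicidin pores exclude chloride, and the final break-in checks for rupture.

The unsettled matter is how long to persist with a step that sometimes fails. When time is rationed and successes come quickly, every minute beyond their usual arrival is taken from the next attempt. Importing the slice allowance of 30–60 minutes would lose 20–50 minutes per failed neuron, perhaps leaving no time for a baseline and drug application in a good one.

With this solution in vivo, usable patches perforate in about ten minutes or less, and those still above 100 MΩ reportedly never become usable. This is an unexplained working rule with limited support. I would start a clock at sealing, track series resistance with −10 mV steps every 30–60 seconds, and take the baseline once it steadies below 100 MΩ. A patch above that at ten minutes would be abandoned for a new pipette, regardless of any slow drift.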